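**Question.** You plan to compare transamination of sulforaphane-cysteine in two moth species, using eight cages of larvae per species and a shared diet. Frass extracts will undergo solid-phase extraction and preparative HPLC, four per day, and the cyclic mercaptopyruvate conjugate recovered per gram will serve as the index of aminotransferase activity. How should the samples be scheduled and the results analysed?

**Model answer.** The index is an end product measured after prolonged processing. Wherever its precursors remain reactive, processing adds to it. Heart muscle given unphosphorylated troponin overnight, for example, can finish with unexpectedly high phosphorylation, probably because its enzymes keep working in the cold.

Here the possible source is a 4-amino analogue, which retains cysteine's nitrogen and, in beetle extracts, spontaneously yields the measured conjugate during purification. If moths excrete it too, the index will overstate transamination, or suggest it where none occurs. Randomisation cannot correct that.

The isolated conjugate is thus insufficient evidence of aminotransferase activity, and validation must come first. Search fresh crude extracts of both species by LC-MS for an earlier peak 0.984 Da lighter. Feed the [¹³C₃,¹⁵N]cysteine conjugate: a four-dalton gain in that peak would favour amino-group oxidation. Then process two samples per species daily, measuring both forms before cleanup, with cages as replicates. Attribute a difference to transamination only if tissue assays also show corresponding keto acid-dependent turnover.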